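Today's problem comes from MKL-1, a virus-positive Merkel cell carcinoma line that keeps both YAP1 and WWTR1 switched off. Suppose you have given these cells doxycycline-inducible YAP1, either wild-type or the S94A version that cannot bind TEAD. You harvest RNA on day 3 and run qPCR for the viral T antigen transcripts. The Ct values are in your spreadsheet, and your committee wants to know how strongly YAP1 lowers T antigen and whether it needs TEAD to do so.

A quick division of wild-type by S94A can overstate the repression. Imagine that wild-type halves the transcript while the mutant raises it 1.5-fold. You would announce a threefold drop when the real drop is twofold.

That can happen in this cancer, because TEAD-binding-defective YAP1 can push T antigen upward. Nobody knows why, although the protein still has its other interaction domains. The evidence comes from very few cell lines, so measure the rise in yours.

Put GFP in the same inducible vector, and grow all three lines with and without doxycycline. For each, calculate L = log2(induced/uninduced). Now write down two numbers: W = L(wild-type) − L(GFP), and M = L(S94A) − L(GFP). Give each a two-sided test, and check that only wild-type induces the TEAD target CCN1.

W is the effect you report. If it is negative while M is zero or positive, you have support for TEAD-dependent repression, though that repression may be indirect. If both fall similarly, think about a TEAD-independent effect or overexpression stress.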